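What does it mean when something fails to light up? Fungal spores that escape a wall dye are often scored as swallowed by airway cells, which exclude the dye. Yet spores outside also stain weakly, probably because the cells arrest their germination, so uptake is greatly overestimated.

Cells fused by a fluorescent reporter virus, meanwhile, lose their glow as they die. Some stay on the dish and are scored as uninfected, although their infection is furthest along. Both assays misread darkness because the signal can be lost for a reason other than the one assumed.

Exercise.

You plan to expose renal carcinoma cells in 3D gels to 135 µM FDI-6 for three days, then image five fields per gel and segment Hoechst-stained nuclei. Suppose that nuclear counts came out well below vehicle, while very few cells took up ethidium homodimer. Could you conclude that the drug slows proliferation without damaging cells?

Solution. This inference treats a missing signal as a missing object, although treatment could remove the signal alone. Affected objects are then filed in the wrong category. Just as dim spores become "swallowed" and dark cells "uninfected", cells without nuclear staining become "never born". You would overstate the drop in number and overlook injury.

The conclusion is therefore unsupported. Such FDI-6 exposure can leave roughly half the cells with no nucleus visible by Hoechst, through an unknown mechanism, and low ethidium staining does not exclude this. Label whole cells with 2 µM calcein-AM for 30 minutes and segment them independently of DNA. Add ethidium-positive cells, give each body one row, and class its nucleus as intact, fragmented or undetectable. Report those fractions beside the total for every gel.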